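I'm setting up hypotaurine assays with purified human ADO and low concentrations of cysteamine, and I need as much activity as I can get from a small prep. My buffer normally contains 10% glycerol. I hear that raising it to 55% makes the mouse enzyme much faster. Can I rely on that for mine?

For mouse ADO with cysteamine, it is dependable: omitting glycerol leaves about a seventh of the low-substrate rate and 40% of the saturated rate. The human enzyme may respond similarly, but measure it before committing your prep.

Compare initial hypotaurine formation at 0%, 10% and 55% glycerol in triplicate, counting stock carryover. Include enzyme-free blanks and standards in each solvent. Skip sucrose, PEG-200 and bovine serum albumin, which inhibit mouse ADO. If the gain exceeds replicate scatter, adopt the best level. Otherwise, add no extra glycerol and keep its concentration fixed.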